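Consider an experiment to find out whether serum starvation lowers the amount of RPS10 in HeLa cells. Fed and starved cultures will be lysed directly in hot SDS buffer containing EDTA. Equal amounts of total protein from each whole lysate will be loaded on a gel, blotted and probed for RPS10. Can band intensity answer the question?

The whole lysate goes into one lane, with no fractionation beforehand. EDTA matters when RPS10 is used to locate separated subunits: in HeLa lysate with CHAPS and heparin, 30 mM EDTA leaves it running with smaller complexes, away from 18S rRNA. Here SDS takes the ribosomes apart anyway, and bound and free RPS10 contribute to the same band. Release cannot alter the total, so no rRNA profile is needed. Quantify the band within the linear range, normalise to total protein, and compare replicate fed and starved cultures as usual.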